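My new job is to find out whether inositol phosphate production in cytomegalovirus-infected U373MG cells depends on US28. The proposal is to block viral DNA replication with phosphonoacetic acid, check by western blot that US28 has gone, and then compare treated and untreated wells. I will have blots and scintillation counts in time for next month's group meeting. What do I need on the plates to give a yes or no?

I need cells infected with an existing US28-deletion strain. Blocking replication makes US28 essentially undetectable by blot in these cells, yet most of its signal remains. With only the proposed wells, I would see a missing band beside a strong signal and could wrongly conclude that US28 is unimportant. Deleting US28 does bring the signal to background.

I will set up matched infections with the parental and deletion strains, each with and without the inhibitor. The drug also affects other viral genes, so treated wells need their own treated null.

I will label the cells with tritiated myo-inositol, let inositol phosphates accumulate for three hours in 20 mM lithium chloride, and express their counts as a fraction of total incorporated label. Parallel wells will go on a blot, imaged at several exposures.

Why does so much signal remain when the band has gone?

Nobody knows why so little protein gives so much signal. It is established that the signal in infected cells comes from US28 itself, and that it needs G-protein coupling but not chemokine binding. My controls work without an explanation.

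First I will confirm that untreated parental infections signal above untreated deletion infections. Then I will subtract the matching null from each parental value. Dividing the corrected treated value by the corrected untreated value gives the share of US28 activity left under the drug. I won't substitute chemokine-triggered calcium release, since US28 gives none that is detectable in these cells even while its inositol phosphate signal is strong.

If the treated wells matched their null, the drug would be enough for this readout. I expect them to sit well above it, in which case I will call them active however blank the blot. My yes or no will come from comparing the parental strain with the deletion.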